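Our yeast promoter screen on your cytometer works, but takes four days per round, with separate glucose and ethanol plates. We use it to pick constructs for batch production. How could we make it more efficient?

I would drop the separate ethanol plate and follow one glucose culture through depletion in your production medium. That halves the plates and predicts batch performance better, because cells consuming their own ethanol behave differently from cells grown on it. ADH2, for example, can be very strong on ethanol yet weak after the diauxic shift in minimal medium.

1. Pick three colonies per construct into 96-well plates and grow them overnight. Keep an arrayed glycerol stock so repeats can skip streaking.
2. Dilute to OD 0.1 in 400 to 500 µL in deep-well plates, with breathable seals and about 800 rpm on a 3 mm orbit.
3. Sample at about 6, 24 and 48 hours, covering glucose growth, the shift and late expression. Rankings can change with time, since HXT7 tends to peak around one day and SSA1 around two in minimal glucose. Once you know which time predicts production, keep that and the early read.
4. Dilute into PBS and collect 10,000 single cells per well with the plate loader, if available, using saved gates and settings.
5. Include nonfluorescent and constitutive controls on every plate, and rank by median fluorescence alongside OD.

This takes about three days, or two if the 24-hour ranking holds, and you can start the next precultures while a round is running. Validate it once with about ten known constructs in flasks, since aeration differs in wells.

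For bright reporters, a shaking plate reader gives full time courses with less handling. For many hundreds of constructs, pooled sorting and sequencing becomes worthwhile. Either way, confirm the best few by product titer.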